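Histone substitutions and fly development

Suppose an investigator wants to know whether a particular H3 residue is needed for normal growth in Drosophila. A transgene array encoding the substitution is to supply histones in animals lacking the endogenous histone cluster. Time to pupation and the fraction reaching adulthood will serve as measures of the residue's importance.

One line cannot separate a substitution from its genetic surroundings. In budding yeast, certain H3/H4 library mutants lose sensitivities or become sicker when their alleles are transferred to plasmids in another host, and which form is more representative remains unresolved. For flies, this is grounds for a check.

Insert mutant and wild-type arrays of equal copy number at the same landing site in one verified background. Confirm their sequences, compare several independent lines, and follow the phenotype through outcrossing. Assign the residue a developmental role only if the defect stays with the mutant array.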